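Dear student,

Arresting yeast in meiosis is meant to collect plenty of cells with paired chromosomes. During the wait, however, some mutants that make few DNA breaks recover their pairing, probably because breaks keep accumulating, and their defects look milder.

Anaplasma bacteria are counted by the compartments they form in cultured cells. By the next day many compartments have emptied, so the count falls short unless release was blocked beforehand. In both cases, delay alters the thing being measured.

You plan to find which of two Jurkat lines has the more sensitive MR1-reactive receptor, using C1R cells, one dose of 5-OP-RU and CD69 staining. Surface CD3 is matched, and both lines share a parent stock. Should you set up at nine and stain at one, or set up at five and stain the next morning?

The second schedule leaves a response running for many hours, which gives early differences time to disappear. Your weaker receptor resembles the recovering mutant: it keeps adding CD69 while its rival levels off, and you could report a false tie. Unlike the bacterial count, yours needs no blocking drug.

Take the nine o'clock start. Receptors about tenfold apart in early sensitivity can look identical overnight at a dose that separates them at 4 hours. Mix 100,000 Jurkat cells with 50,000 C1R cells in triplicate, and stop everything at one, including an anti-CD3 control for each line. Compare both CD69 intensity and percentage positive.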